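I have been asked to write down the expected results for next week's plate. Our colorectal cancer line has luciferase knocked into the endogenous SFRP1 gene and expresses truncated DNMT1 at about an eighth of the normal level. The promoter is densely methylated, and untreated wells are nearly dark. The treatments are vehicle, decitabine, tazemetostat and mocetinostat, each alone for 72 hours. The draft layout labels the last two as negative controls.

Those labels assume that a methylated promoter is as firmly shut here as in parental cells. But DNMT1 also helps recruit EZH2 and HDAC1/2, and our scarce, shortened protein may do that badly. Dark wells cannot tell me whether the gene is primed.

I need separate predictions for light and methylation. Decitabine should lower methylation and give the most light, possibly a hundredfold or more. Tazemetostat and mocetinostat could each give roughly tenfold or more while leaving methylation unchanged. Neither is a negative control.

I will run dose series of all three, including 1 µM tazemetostat and 300 nM mocetinostat, alongside parental reporter cells, which should respond far less. Each signal gets divided by its own line's vehicle signal. Matching wells go to bisulfite sequencing. If expression rises without demethylation, I will follow up with qPCR of other methylated genes and promoter ChIP for H3K27me3 loss or H3K27ac gain.

These expectations rest on one allele in one background, and poor recruitment is still a hypothesis. Restoring full-length DNMT1 would let me probe it.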